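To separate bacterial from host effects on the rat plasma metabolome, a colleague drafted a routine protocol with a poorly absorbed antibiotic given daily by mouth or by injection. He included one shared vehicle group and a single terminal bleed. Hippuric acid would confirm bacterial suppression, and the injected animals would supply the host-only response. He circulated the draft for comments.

The weakest assumption is that injection yields a host-only response. Weeks of intraperitoneal vancomycin, for instance, can reduce both secondary bile acids and hippuric acid, even though most of the drug exits in urine. Using such animals as the baseline could cancel real bacterial effects.

His confirmation marker cannot settle the matter. Hippuric acid tends to decline with oral and injected antibiotics alike, and it also reflects host conjugation and renal handling. He should add kidney injury markers and look for higher taurine-conjugated primary bile acids, which follow gut exposure more selectively. A flat result there still leaves microbial effects possible.

The revised protocol needs a vehicle per route and three standardized bleeds. He should cluster the treatment-versus-vehicle t-values, and reject the injected baseline if it groups with oral treatment while several secondary bile acids stay low.

Few drugs have been characterized this way, so he should measure fecal antibiotic and microbiota under both routes. Switching to subcutaneous dosing is not an established remedy and would need the same checks.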